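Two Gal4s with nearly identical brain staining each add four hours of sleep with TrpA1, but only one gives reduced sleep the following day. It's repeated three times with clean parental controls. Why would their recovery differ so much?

Most likely the two drivers aren't activating quite the same cells, and I'd look first in the ventral nerve cord. Brain stains miss the cord and peripheral neurons, and TrpA1 can work in cells that barely show with GFP. Brain neurons can induce the sleep while extra cells cause the next day's drop, mimicking a homeostatic rebound even with clean parental controls.

The next possibility is that the lines produce different states. Assuming you're using beam counts, four hours of real sleep and four hours of immobility look alike, and only real sleep should lower sleep pressure. Third, expression strength may differ. Both lines could saturate the sleep gain, while the stronger one leaves its neurons less excitable afterwards. So the drop alone doesn't show that sleep need was discharged.

The cord's role needs testing for each driver, so I'd begin by adding tsh-Gal80 to the line that drops. It represses Gal4 in the cord, but is unsuitable if your target cells express tsh. Stain brains and cords of both lines with the same reporter and imaging settings, and confirm that Gal80 removes cord signal while sparing the target. Run flies and parental controls with and without Gal80 together, keeping your original sex and lighting. Test whether Gal80 changes the gain and the drop separately, each relative to baseline and controls. Losing the drop with a comparable gain implicates the cells you removed and argues against homeostasis. If both vanish, neither can be assigned to the brain target alone.

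While the crosses develop, film both lines during heating and recovery, with graded taps and a climbing test while warm. Sleeping flies should respond less to weak stimuli but walk normally once roused. Watch feeding too, since flies that miss meals may forage instead of sleeping afterwards. In your existing data, plot recovery in 30-minute bins with counts per waking minute. Hyperactivity hints at arousal or hunger, whereas slower sleep onset with normal activity better fits reduced pressure.

If both phases survive Gal80, homeostasis is possible but unproven. Run both lines at 27, 29 and 31°C, with about 32 flies per genotype, parental controls and three recovery days. If the drop appears in both with enough heat, strength is the likely answer.

If the difference is still unexplained, deprive flies overnight, activate for six hours the next morning, and see which line's remaining rebound shrinks against deprived controls. That tests discharge more directly, and a split-Gal4 for the shared neurons would show which recovery pattern belongs to them.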